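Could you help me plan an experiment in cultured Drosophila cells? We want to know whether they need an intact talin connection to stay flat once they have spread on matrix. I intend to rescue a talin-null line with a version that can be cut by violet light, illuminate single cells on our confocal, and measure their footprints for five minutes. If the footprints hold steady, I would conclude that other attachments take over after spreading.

A steady footprint could mislead you. In fibroblast talin, PhoCl inserts fail to collapse cells after minutes of intense violet light, whereas the noncovalent AsLOV2-Zdk2 pair often collapses them within tens of seconds under weak blue pulses. I would use that pair, checking it in your fly protein first.

Choose a site that tolerates insertions, and coexpress N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment in your null line. Together they must support spreading in darkness, and neither should do so alone.

Record at 514 and 561 nm, since 488 nm encourages unbinding. Apply repeated 458 nm pulses, beginning near 3.2 mW/cm² with four scan iterations. Treat a light-insensitive AsLOV2 control (C450A, L514K, G528A, L531E and N538E together) identically, and lower the power if it reacts.

Compare footprints and both colors with baseline and unlit regions. Separating colors indicate release, although overlapping ones don't exclude it. If little happens and the colors stay together, try pulsing more often.

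Credit other attachments only if cells stay flat with release confirmed and mechanical stress applied.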